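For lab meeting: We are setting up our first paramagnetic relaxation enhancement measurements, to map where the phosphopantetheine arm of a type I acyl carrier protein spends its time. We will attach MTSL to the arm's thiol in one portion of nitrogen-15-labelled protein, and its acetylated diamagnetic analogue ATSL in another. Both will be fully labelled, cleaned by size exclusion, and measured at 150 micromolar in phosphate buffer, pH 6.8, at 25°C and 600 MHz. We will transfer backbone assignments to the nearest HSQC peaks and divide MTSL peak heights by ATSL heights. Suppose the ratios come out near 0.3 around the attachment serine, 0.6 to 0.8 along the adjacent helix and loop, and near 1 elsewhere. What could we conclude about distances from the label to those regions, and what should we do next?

The obvious reading is that the label stays nearest the serine and also visits the adjacent helix and loop. Incomplete labelling and free radical are addressed by the preparation. Ratios near 1 elsewhere argue against a concentration mismatch or general relaxation from collisions, and attenuation centred on the attachment site at 150 micromolar favours an intramolecular effect.

The division, however, assumes that ATSL reproduces everything about MTSL except the unpaired electron. ATSL adds an acetyl group, and here it sits where a carrier protein carries its cargo. Type I carriers generally sequester cargo less than type II carriers, but a small chemical change could still alter transient surface contacts. That could change shifts or exchange broadening in precisely the helix and loop I care about. Nearest-peak assignment could then pair the wrong resonances, and even correctly paired heights could differ for diamagnetic reasons. Unaffected distant residues cannot exclude this local risk.

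Even with a perfect reference, a ratio is not a distance. Conversion needs the diamagnetic relaxation rate and a correlation time, and inverse sixth-power averaging lets brief close visits dominate for a flexible arm. A ratio of 0.7 could mean either sustained moderate separation or rare contact.

I would therefore conclude only that the label probably approaches the serine region and, more weakly, the helix and loop, without assigning distances or occupancies. Next I would reduce the MTSL sample with a small excess of pH-matched ascorbate, which should spare the disulfide, and repeat the HSQC once peak recovery plateaus. I would use that spectrum as the denominator and overlay it on the ATSL spectrum, where matching positions and linewidths would validate the original ratios. I am fairly confident that the effect around the serine will survive, but less sure of the weaker pattern along the helix and loop.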